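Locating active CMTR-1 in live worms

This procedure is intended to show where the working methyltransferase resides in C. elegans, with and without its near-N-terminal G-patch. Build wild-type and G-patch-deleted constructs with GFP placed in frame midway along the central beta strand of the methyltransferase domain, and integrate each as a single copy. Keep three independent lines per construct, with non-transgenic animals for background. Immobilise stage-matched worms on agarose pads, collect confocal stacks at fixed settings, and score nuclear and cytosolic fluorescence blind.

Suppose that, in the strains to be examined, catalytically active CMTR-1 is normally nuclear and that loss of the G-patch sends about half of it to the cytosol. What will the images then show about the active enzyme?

I first need to ask whether the fluorescent molecules would be working enzymes. A central beta strand is roughly five to eight residues, about 2 nm long, hydrogen-bonded to neighbours on both sides and buried in the core that supports the S-adenosylmethionine site. GFP is about 240 residues and roughly 3 by 4 nm. A surface loop can sometimes accommodate that, but the middle of a core strand has essentially no room. I expect nearly all of both fusions to have a misfolded, inactive catalytic domain.

Could I still see a signal? GFP needs roughly tens of minutes to mature, and disposal of misfolded protein can compete on that timescale, so fluorescence may be faint or punctate. If GFP folds independently and the targeting sequences still work, I might even see a nuclear wild type and a more cytosolic deletion. That would still describe inactive protein, while any active endogenous enzyme would be invisible. Single-copy expression does not repair the fold.

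So these images will not show where active CMTR-1 resides, and I cannot count on seeing the supposed 50% shift. I would move GFP to the C-terminus on a flexible linker, away from the G-patch, confirm that the wild-type fusion rescues a cmtr-1 null, and check both fusions for integrity and methyltransferase activity before imaging.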